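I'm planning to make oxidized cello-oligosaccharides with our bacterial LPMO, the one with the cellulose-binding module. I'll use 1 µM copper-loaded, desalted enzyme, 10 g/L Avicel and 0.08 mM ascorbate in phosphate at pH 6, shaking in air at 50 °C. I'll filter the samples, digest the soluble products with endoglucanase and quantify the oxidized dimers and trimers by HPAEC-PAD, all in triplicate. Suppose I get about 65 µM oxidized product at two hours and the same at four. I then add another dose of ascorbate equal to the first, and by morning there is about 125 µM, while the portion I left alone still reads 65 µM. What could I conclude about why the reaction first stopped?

You supplied 80 µM ascorbate and obtained about 65 µM oxidized product. With air as the only source of oxidant, each cleavage costs roughly one ascorbate, whether the enzyme uses oxygen directly or uses peroxide generated at ascorbate's expense. Your plateau is therefore about 80% of the ceiling, and the second dose bought another 60 µM, nearly the same yield. That points to the ascorbate running out.

For that reading to be wrong, the strongest candidate would be enzyme death, since LPMOs can oxidize their own active sites and yours is sitting at 50 °C. But something would then have to make the second batch of product. Ascorbate doesn't repair damaged histidines, and chemistry driven by released copper is very unlikely to produce these particular oxidized sugars so efficiently. Slow release of chains that were already oxidized doesn't fit either, because the untouched portion stayed at 65 µM overnight.

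Exhaustion of accessible cellulose fails because the same Avicel supported the second round. Oxygen is replenished by shaking, so a temporary shortage would also have eased in the untouched portion. Product inhibition wouldn't be relieved by adding reductant. Peroxide may well have run out, but its supply depends on ascorbate here, so that belongs to the same explanation.

Filtering does miss oxidized ends left on the solid, so your figures are soluble yields. Those ends could account for some of the missing 15 µM, but the electron budget leaves little room for a large hidden pool. You also can't claim that all the enzyme survived, since a fraction of it could have worked through the second dose by morning. Neither limitation changes why the first round ended.

I would conclude that the reaction first stopped because ascorbate was depleted, while active enzyme and usable cellulose remained. Although you haven't measured ascorbate directly, the restart, the matching yields and the flat control make me very confident, and I wouldn't run another experiment before saying so.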